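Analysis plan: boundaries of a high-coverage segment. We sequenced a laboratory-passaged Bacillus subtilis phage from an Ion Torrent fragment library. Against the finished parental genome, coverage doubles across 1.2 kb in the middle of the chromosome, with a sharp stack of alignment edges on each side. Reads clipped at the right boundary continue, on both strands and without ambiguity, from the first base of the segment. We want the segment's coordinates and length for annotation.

We will take the coordinates directly from the alignments.

Stacked edges need caution when they are used to locate the physical ends of a phage genome. Terminal DNA can be underrepresented in a library, moving the stack and the coverage step inward together, sometimes by roughly 75 bp in Ion Torrent data. Such ends remain approximate until run-off Sanger sequencing confirms them.

Here, the reads continue where their alignments stop. They pass from the last base of an internal segment into its first base, as expected for a tandem duplication. Both sides of the junction have been read, so its position does not depend on recovering the tip of a DNA molecule.

1. We will build a consensus of the clipped reads and align its two halves to the parent.
2. We will insert the second copy into the assembly and remap the reads, checking for even coverage and continuous alignments.
3. We will report exact coordinates and calculate the length as right minus left plus one.

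No outward allowance or run-off reaction is needed.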